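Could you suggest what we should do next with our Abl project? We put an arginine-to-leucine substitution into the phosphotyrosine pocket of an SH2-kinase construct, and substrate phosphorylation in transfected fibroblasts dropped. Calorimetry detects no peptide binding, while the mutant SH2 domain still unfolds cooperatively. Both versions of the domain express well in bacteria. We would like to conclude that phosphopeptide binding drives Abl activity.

First find out whether the leucine also affects the surface through which SH2 stimulates the kinase. Cooperative unfolding is compatible with such a local change, which could lower phosphorylation by itself.

1. Define the interface from active Abl, where SH2 sits on the kinase N-lobe. The autoinhibited structure would give you the wrong contacts.

2. Label both isolated domains with ¹⁵N and run peptide-free ¹H-¹⁵N HSQC spectra at equal pH, salt, temperature and concentration. Confirm the assignments.

3. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] for every residue. Mark lost peaks and shifts about two standard deviations beyond the background of nearly stationary peaks.

4. Overlay the marks on the interface, because their location decides the interpretation. Pocket-only changes support your conclusion, whereas interface changes make the mutant potentially confounded.

5. If the interface is affected, put other pocket substitutions through the same comparison, or assay purified wild-type enzyme with and without phosphopeptide.

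Your mutant may well pass, as the precedent is limited to one substitution in Fes. Even if it doesn't, isolated-domain shifts cannot prove weaker docking in the complete construct.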